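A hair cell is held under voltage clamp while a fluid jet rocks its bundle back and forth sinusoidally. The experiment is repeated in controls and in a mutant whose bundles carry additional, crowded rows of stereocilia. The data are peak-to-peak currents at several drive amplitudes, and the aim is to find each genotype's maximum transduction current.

Write the response as I = f × Imax, where f is the fraction of channels recruited. Crowded rows can move poorly, leaving f below one, while harder driving can split them and destroy transduction. So raise f at a safe amplitude: deliver a burst, a sustained step toward the tallest row, then an identical burst. If the bundle stays intact, Imax cancels, giving R = I2/I1 = f2/f1. Hence R above one suggests missed current. Since f2 may remain below one, I2 is a lower bound. Evidence is limited, so check that omitting the step abolishes the gain.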